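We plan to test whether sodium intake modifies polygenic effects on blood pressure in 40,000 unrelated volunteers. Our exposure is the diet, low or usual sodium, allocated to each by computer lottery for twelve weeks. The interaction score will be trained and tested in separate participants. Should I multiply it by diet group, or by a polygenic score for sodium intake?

Overfitting would be most people's concern, but your separate test set deals with that. The subtler issue with score-by-exposure products is that an exposure shaped by the outcome smuggles that outcome into the predictor. With habitual intake, blood pressure might modify genetic effects on salt consumption and create a false signal in your direction. That would call for the intake score and testing both ways.

Your lottery fixes the direction, however. Neither genes nor blood pressure can affect allocation, and no polygenic score could predict it.

Multiply by diet group. Include group, the additive and interaction scores and your covariates as main effects, and test the product using robust standard errors.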